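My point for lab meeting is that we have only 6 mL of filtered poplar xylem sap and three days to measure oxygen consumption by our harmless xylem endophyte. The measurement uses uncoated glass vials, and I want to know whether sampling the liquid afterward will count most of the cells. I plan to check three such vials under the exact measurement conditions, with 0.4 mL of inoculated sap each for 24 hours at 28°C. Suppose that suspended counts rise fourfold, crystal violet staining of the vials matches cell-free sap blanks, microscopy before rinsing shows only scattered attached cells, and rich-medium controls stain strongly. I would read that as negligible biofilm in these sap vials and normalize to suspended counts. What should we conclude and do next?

I need to know whether a meaningful share of the respiring cells stays behind when I draw off the liquid. Crystal violet works best for firmly attached biomass, usually grown on plastic in laboratory medium, so I should think about whether a negative means the same thing for dilute sap in glass.

A fragile film could wash away during rinsing and leave a falsely clean vial. But I will have looked before rinsing, and scattered cells are not a film. Sap components could coat the glass and take up dye, but the cell-free blanks account for that, and microscopy does not depend on the stain. Perhaps the stain fails with this organism on this surface? The strongly stained rich-medium controls say otherwise.

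Sensitivity bothers me a little more, since sap may support so few cells that even a sizeable attached fraction would stain like a blank. Again the direct view helps, as it shows sparse attachment while the suspended population has quadrupled. That growth also rules out a negative caused by an inoculum that never got going. I might expect a xylem endophyte to attach in the plant, where it has flow and lignified walls, but my claim concerns only these vials, tested with the real sap, volume, temperature and duration.

Would another check earn its cost? Three vials use 1.2 mL, and three matching blanks would bring that to 2.4 mL, leaving enough for nine more vials at most. Scraping or sonicating to recover attached cells would need its own validation and use sap and time on a correction that is probably smaller than my counting error.

The fourfold rise does matter for the arithmetic, because dividing a whole day's oxygen use by the final count would understate the rate per cell. I will match counts to the interval over which I calculate each rate.

I am fairly confident, then, in telling the lab that biofilm is negligible under these conditions. I will run the oxygen measurements and normalize to suspended counts.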